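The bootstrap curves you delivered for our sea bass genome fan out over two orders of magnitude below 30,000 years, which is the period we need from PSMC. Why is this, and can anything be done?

Most likely you have reached PSMC's resolution limit. A single diploid genome contains few recent coalescences, especially when Ne is large, as in many marine fish, so each bootstrap estimates that period from very little information. Deeper sequencing won't cure this, but more individuals can.

I would proceed in this order:

1. Check whether the fan is partly a fitting artefact. If replicates split between ordinary values and a huge spike, compare "4+25*2+4+6", "2+2+25*2+4+6" and "1+1+1+1+25*2+4+6" and bootstrap the least spiky, since splitting the first interval can either remove or create a false peak. If they spread evenly, pooling recent intervals may tighten them, at the cost of detail.

2. Check the input. Short scaffolds and collapsed repeats disrupt the long homozygous tracts that carry recent signal. Rerun 20 bootstraps on repeat-masked, chromosome-scale scaffolds, and stop tuning if the fan persists.

3. Sequence 10 to 20 unrelated fish from one population at 15 to 20x and use SMC++, which can often reach the last few thousand years. Cross-check with Stairway Plot 2. For European sea bass, look for public resequencing data first, and keep Atlantic and Mediterranean lineages separate.

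With only two to four genomes, MSMC2 can help, provided they are accurately phased. If one genome is all you can have, shade the period below 30,000 years as unresolved and interpret only the older curve.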